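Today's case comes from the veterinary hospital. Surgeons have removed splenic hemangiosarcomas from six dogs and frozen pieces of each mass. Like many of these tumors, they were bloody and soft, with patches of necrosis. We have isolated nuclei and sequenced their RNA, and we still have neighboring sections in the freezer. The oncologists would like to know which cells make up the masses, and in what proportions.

You will be tempted to drop every nucleus above 5% mitochondrial counts, since nuclei have no mitochondria. But tissue that was dying inside the dog can give high fractions with perfectly usable RNA. That filter could cost you most of a sample, including much of the cancer.

So correct ambient RNA, remove doublets, and start with floors of 500 UMIs and 300 genes. Calculate 100 × mitochondrial UMIs / total UMIs, and cut only above about 50%. Run SCTransform, regressing out that percentage, then cluster. If a mitochondria-rich group remains, subcluster it and examine lineage, proliferation and inferred copy number.

Now, did the dog's disease cause this, or did we? A RIN of at least 7 argues against degradation. Cleaved caspase-3 staining in those spare sections is better evidence, because they never went through nuclear isolation. Keep what the evidence supports, drop low-complexity clusters with no lineage, and calculate your proportions with and without the disputed nuclei.

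Fifty is a thinly tested figure, so check what 5%, 10% and 20% would remove from each dog.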